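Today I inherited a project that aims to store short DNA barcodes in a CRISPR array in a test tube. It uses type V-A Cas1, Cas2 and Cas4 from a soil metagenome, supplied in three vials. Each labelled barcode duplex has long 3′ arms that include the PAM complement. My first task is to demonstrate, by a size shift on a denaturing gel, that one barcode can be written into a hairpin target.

Long-armed duplexes integrate only after trimming, and separately purified type V-A Cas1 can turn the trimming enzyme, Cas4, off. Emptying all three vials into one reaction could therefore write nothing. My barcode will first spend 30 minutes at 18 °C with just Cas4, near 5 µM, plus magnesium and DTT, adjusted so that shortened DNA remains. Cas1 (1 µM), Cas2 (5–10 µM) and target come afterwards, for 30 minutes at 30 °C. This behaviour is known only from Francisella, so I will test simultaneous addition too, in case my Cas4 needs Cas1.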